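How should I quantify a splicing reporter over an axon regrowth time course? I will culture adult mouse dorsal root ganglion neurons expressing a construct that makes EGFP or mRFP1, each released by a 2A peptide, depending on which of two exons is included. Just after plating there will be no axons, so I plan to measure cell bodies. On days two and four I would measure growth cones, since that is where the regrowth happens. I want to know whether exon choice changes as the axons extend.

Follow the cell bodies throughout. Your current plan changes the measurement site along with time, so it could give a trend even if splicing stayed constant.

In larval fly motor neurons, reporters for mutually exclusive cacophony exons favor the dominant exon more strongly in terminals than in cell bodies, despite their 2A peptides. The shift might come from selective transport and local translation of reporter transcripts, or from background light around crowded cell bodies boosting the weaker signal. Your mouse cultures could behave differently, but you cannot assume that their growth cones stand in for cell bodies.

1. Choose settings that leave both channels unsaturated in the brightest cells you expect, and hold them fixed across days.

2. At each time point, outline cell bodies, exclude mRFP1 aggregates, subtract local background and divide the exon B signal by the exon A signal. Summarize by independent culture.

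3. If growth cones interest you, keep them as a separate series, comparing day two with day four. A difference from the cell bodies would not tell you where the native isoforms reside.

4. Before merging any values across sites, image both sites of the same identified neurons in a few cultures, on both days, with matched settings. Merge only if they agree within a margin smaller than the change you hope to detect.

5. To test whether a trend depends on the colors, run a color-swapped construct alongside. If reading frame selects the color, the upstream fluorophore must lack stop codons when read out of frame. EGFP and mRFP1 both qualify, but TagRFP-T does not.

6. For calibration, take the cell body B/A ratios from the two constructs, R1 and R2, and calculate √(R1 × R2). Assuming both splice alike, this is the molar ratio of reporter products. Check native proportions separately, for example by RT-PCR.

Build your main curve from cell body ratios at plating, day two and day four, and say so on the axis.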